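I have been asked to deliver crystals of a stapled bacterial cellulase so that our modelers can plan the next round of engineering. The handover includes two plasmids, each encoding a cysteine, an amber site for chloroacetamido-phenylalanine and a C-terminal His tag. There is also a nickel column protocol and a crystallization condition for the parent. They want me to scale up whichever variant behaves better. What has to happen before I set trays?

Crystals will need uniform, closed monomer, and my choice of variant depends on seeing each one fairly. With this electrophile, the inherited tag and nickel protocol could produce oligomers even if the staple is well placed. I might abandon the better variant and mislead the modelers. Gel filtration would clean the sample but would not correct that choice.

So I will first add TAA before each tag, rather than trust cleavage afterward. I will work out an ion-exchange step from the cellulase's isoelectric point and stability, watching for truncated chains now that nothing selects for the C terminus. The concentrated pools then get an overnight incubation near pH 8.5 and an exchange into 50 mM potassium phosphate, pH 7.0.

At that point I can compare gels against the parent, look for the 36 Da loss, and check melting temperature and activity. The winner goes over Superdex 75 and into trays.

The warning comes only from myoglobin, with no established cause. If untagged cellulase proves awkward, I will try both preparations at small scale.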